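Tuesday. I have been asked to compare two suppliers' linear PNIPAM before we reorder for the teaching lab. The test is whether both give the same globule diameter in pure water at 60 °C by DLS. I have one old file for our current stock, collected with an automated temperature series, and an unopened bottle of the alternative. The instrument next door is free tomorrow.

Ordinarily I would step upward and wait for stable readings, but that assumes each temperature has a single size. Uncrosslinked chains form smaller globules when heated faster, and in water the difference persists. Two instrument programmes could make identical polymers look different, however steady the readings.

I'll therefore remeasure both stocks at one concentration, since stronger solutions give bigger globules. Each gets five readings at 25 °C, an uninterrupted rise to 60 °C at the same rate of at least 10 °C/min, about 30 seconds to settle, and five more readings. I need to log the liquid's actual heating rate. I'll run three cycles, confirming recovery at 25 °C.

Transition temperatures will come from another run, degree by degree from 30 to 36 °C, then 38, 40 and 60 °C. Its endpoint stays out of the size comparison.

Beside each diameter I'll write the rate, weighting, medium and time since heating. If the class ever uses saline, they must read promptly, because aggregation can continue for hours.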